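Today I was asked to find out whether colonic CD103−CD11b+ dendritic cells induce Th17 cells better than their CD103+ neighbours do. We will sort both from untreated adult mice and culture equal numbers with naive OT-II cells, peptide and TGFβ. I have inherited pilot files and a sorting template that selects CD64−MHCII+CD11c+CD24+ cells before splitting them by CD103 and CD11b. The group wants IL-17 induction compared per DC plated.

A per-DC comparison requires that I actually plate DCs. About 30% of this colonic CD103−CD11b+ gate will be CD14+, including macrophages that lack CD64, F4/80, CD88 and CX3CR1. They induce Th17 cells poorly and could make my DCs look weak. Yet removing everything CD14+ would also remove a Th17-inducing DC subset. I will therefore plot CD14 against CD26 within the gate, collect CD14−CD26+ and CD14+CD26+ DCs separately, and leave out CD14+CD26− macrophages. Because these assignments come from one laboratory, I will check the morphology and zymosan uptake of each fraction.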